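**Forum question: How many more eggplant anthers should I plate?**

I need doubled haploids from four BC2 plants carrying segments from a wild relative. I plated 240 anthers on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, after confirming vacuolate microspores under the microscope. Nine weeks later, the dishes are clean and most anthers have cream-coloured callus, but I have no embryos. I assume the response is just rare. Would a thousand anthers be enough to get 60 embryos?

**Best answer:** Change the induction medium before scaling up. It can decide whether correctly staged anthers form callus or embryos, so another thousand on C will probably give you more callus. Genotypes like yours can give direct embryos within a month on an auxin-free zeatin riboside medium.

1. Confirm which anther length is richest in vacuolate microspores for each plant. Start looking around 5.5–6 mm.
2. Chill buds from young plants at 4 °C for 24 hours, then surface-sterilise them.
3. Plate anthers concave side down on **2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite**. Run C alongside, with three replicates of 15 anthers per genotype on each medium.
4. Incubate for eight days at 35 °C in darkness, then at 25 °C with 16 hours of diffuse light daily.
5. After induction, subculture every 15 days on R medium (4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar).
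6. Look for globular structures from the first week and verify them by sectioning. Score embryos and callus separately, excluding the somatic callus at the cut filament.
7. Move cotyledonary embryos to the step 3 medium without zeatin riboside. Seedlings can appear by six weeks.
8. Check ploidy by flow cytometry, and genotype markers heterozygous in the donor, because a diploid may be somatic or spontaneously doubled. Doubled haploids should retain under about 5% heterozygosity.

Then divide your target by normal embryos per plated anther, leaving out abnormal and albino structures. If your pilot gives 0.3, then 60 embryos need 200 anthers. Expect somewhat under half to become acclimatised plants.

The evidence for this recipe is narrow, so let your own comparison decide. The media differ in several ingredients, which means zeatin riboside alone cannot be credited, and the benefit of chilling is untested.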